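If you traced axons for a living, you might suppose that a neuron without dye doesn't project to the place you injected. But in young mouse cortex, small injections into descending pathways miss the oldest neurons. File all the undyed cells under another class, and you can get the order of birth backwards. The general trouble is that we credit a procedure with reaching a whole population when it has reached only part.

Now try a problem from endocrinology.

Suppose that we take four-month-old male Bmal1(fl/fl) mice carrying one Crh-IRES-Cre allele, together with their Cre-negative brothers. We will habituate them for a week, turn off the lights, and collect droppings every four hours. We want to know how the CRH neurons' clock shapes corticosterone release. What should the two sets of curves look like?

Notice that we have named an intervention without measuring its reach. Whatever it misses goes on working, and may work well enough to hide the loss. Cre is our dye, and any CRH neurons that keep BMAL1 are the cells we have misfiled. So the curves may overlap, and we could announce that this clock doesn't matter.

That can really happen with this cross. A single copy can leave BMAL1 in paraventricular CRH neurons, presumably because recombination is incomplete. With two copies, the protein goes, amplitude roughly halves and peak times scatter. The picture isn't consistent across labs, so stain for CRH and BMAL1 at both doses yourselves. Intercross the floxed Cre heterozygotes to obtain Crh(Cre/Cre); Bmal1(fl/fl) knockouts. If doubling the insertion worries you, measure its effects directly in Crh(Cre/Cre); Bmal1(+/+) controls.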